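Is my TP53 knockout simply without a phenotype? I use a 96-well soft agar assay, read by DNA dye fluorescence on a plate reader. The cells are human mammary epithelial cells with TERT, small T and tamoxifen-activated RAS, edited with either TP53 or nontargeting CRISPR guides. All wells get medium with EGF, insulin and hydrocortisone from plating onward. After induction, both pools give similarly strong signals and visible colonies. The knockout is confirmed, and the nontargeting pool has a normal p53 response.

Your medium may be hiding the phenotype. Constant EGF, insulin and hydrocortisone can support colonies even with p53 intact, and a plate reader registers that background just as counting would. Replate washed cells with inducer in both agar layers and the overlay, leaving those three supplements out. After three days, return to complete medium plus inducer, using equal volumes in every well. Look for the nontargeting signal to drop while the knockout stays well above it. Three days is only a starting point for your format, so keep fully supplemented wells on the plate for comparison.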